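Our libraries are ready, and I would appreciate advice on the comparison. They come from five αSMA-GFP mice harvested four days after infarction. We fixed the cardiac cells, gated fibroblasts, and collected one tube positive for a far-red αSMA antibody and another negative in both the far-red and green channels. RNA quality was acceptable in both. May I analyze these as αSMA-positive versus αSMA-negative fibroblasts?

Yes, go ahead with those labels. Trouble arises at day 4 when absence of GFP alone defines the negative group, because the reporter then misses most cells that already contain αSMA. Your tubes were defined by an antibody against the protein, so myofibroblasts went into the positive tube whether or not they had turned green. There is no reason to repeat the sort or harvest later. Sequence both fractions together, run your usual differential expression analysis with mouse as a blocking factor, and confirm Acta2 enrichment during ordinary quality control.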